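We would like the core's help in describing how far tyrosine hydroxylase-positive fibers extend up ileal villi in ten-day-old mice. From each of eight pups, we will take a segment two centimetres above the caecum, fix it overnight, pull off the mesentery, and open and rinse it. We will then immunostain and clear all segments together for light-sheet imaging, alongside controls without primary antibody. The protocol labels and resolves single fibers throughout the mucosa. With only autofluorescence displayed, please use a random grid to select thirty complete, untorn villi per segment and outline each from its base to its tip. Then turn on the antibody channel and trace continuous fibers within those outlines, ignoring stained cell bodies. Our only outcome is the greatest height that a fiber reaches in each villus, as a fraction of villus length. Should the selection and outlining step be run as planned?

The most direct way to bias this measurement would be to favour villi with conspicuous fibers, or to let a fiber's end influence where the tip is drawn. Displaying only autofluorescence prevents both, and the random grid removes the temptation to choose handsome villi. Autofluorescence generally shows the shape of fixed intestinal mucosa well. Crypts are still shallow at ten days, which may make the base slightly uncertain, but an error made without seeing the fibers should be small and unrelated to their reach.

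Excluding torn villi deserves more thought, because an exclusion can change the population being described. Taller villi might be damaged somewhat more often during opening and rinsing. To shift the result appreciably, however, tearing would have to be both common and related to the fraction of the villus that fibers climb. The tissue is fixed before it is opened, and nothing suggests such a relationship. Including villi without tips would introduce a certain error, since their length is the denominator.

Might an intact outline contain fibers damaged by removal of the mesentery? Sympathetic axons do enter the gut by that route, but overnight fixation has already cross-linked their distal branches in place. They cannot then retract or degenerate, and a pull at the outer wall is unlikely to dislodge them from the mucosa. Poor antibody penetration could also make fibers appear short, but the protocol labels and resolves single fibers throughout this layer. In the other direction, stained cells or background specks could exaggerate height, which the continuity rule, the exclusion of cell bodies and the controls without primary antibody together address.

Thirty villi should characterize each segment adequately, with the eight pups serving as the independent units for a description of this site and age. None of the concerns is large enough to justify a different sampling rule, and the selection and outlining step can be run as planned with considerable confidence.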